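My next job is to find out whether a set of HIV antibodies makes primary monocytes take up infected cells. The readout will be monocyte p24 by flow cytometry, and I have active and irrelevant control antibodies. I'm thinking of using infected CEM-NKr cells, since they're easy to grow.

That convenience could cost me the answer. CEM-NKr targets can show no measurable uptake with a good antibody, where infected primary CD4+ T cells show it clearly. Experience varies between labs, so I'll put both in front of the same monocytes, each with active, irrelevant and no antibody. I'll gate on no antibody and subtract the irrelevant percentage from the active one. Any target that clearly beats background will do for the panel. If there's no room for that comparison, I'll use primary CD4+ T cells.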